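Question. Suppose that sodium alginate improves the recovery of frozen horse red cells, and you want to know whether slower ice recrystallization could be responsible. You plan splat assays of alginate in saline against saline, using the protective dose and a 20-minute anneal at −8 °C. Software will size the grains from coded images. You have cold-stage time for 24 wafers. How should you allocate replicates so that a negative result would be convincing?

Model answer. Biased selection of crystals is a common concern, but coded images and automatic sizing deal with it. The greater difficulty is that the assayed sample is simpler than the one whose behaviour needs explaining. If an effect arises only when components are together, repeating a test of one component just gives a more precise answer to a different question.

Here the wafers lack red cells. Another charged polysaccharide, hyaluronate, can be inactive in saline but inhibit recrystallization when sheep red cells are present. Why is uncertain, and the same behaviour in alginate with horse cells is only a suspicion. If it does occur, however, twelve wafers per group would produce a confident and mistaken rejection of the mechanism.

The wafers should therefore test the complete mixture as well. Run four independent replicates of six samples: saline, alginate in saline, washed cells with and without alginate at the density actually frozen, and the same cell pair at a second density, such as 8% hematocrit. Match cell numbers within each pair, so that physical obstruction by cells isn't credited to alginate.

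Average the ten largest grains per field to obtain G. At each density, test the alginate-by-cells interaction in a two-way analysis of variance on log G. A negative result weighs strongly against the mechanism only if alginate also fails to reduce G relative to cells alone at the working density.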